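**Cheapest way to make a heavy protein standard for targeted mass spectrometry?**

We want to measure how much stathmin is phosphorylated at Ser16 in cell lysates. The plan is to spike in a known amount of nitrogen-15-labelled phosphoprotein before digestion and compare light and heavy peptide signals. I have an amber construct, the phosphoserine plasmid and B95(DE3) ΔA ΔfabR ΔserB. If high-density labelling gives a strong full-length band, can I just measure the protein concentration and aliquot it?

**Best answer**

Make the standard at low density in complete labelled medium at 37°C, and harvest about 4 hours after induction.

Your strain has no release factor 1 to stop translation at the amber codon, so full length does not demonstrate phosphoserine. With a single-site reporter, high-density labelling in this strain gives good yields of protein that, at worst, is about 90% unphosphorylated. A standard like that would release far less heavy phosphopeptide than you assumed, and you would overestimate the phosphoprotein in every lysate. Low-density, warm expression brings phosphorylation back to roughly 80–90% or better.

1. Pick about 10 colonies carrying both the amber construct and the phosphoserine machinery.
2. Shake them overnight at 37°C in 25 mL of ZY non-inducing medium with selective antibiotics.
3. Transfer 1 mL into 100 mL of complete labelled medium, such as Celtone, in a 500 mL baffled flask.
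4. Shake at 37°C and 200 rpm until the OD600 is about 0.8.
5. Add IPTG to 0.11 mM, harvest about 4 hours later, and purify.

As stathmin is new to your setup, do this first with a small culture in the unlabelled version of the same medium. Run the purified product on a Phos-tag gel beside unphosphorylated stathmin. If much of it stays level with the control, measure the intact mass. Serine at the site, 80 Da lighter than intended, suggests that the phosphate is being removed and that you should harvest earlier. Another residue, such as glutamine, means the codon is being misread, which calls for different growth conditions or another host.

Expect nearly all the pilot protein to run slower than the control. When it does, make the heavy batch the same way, and assign the standard's concentration as total protein multiplied by that batch's phosphorylated fraction.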